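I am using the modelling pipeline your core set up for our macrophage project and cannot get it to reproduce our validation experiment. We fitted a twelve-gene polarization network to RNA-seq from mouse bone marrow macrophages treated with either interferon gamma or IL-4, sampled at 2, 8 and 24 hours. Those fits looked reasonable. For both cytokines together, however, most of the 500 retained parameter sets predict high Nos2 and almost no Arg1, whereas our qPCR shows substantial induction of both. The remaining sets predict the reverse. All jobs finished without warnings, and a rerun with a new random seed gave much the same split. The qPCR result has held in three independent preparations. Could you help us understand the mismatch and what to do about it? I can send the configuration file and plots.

Most likely the fitted network is a winner-takes-all switch. Single-cytokine data barely constrain how the two programs inhibit each other, so strong mutual repression can fit well yet fail for the combination. A new seed cannot supply that missing information.

Add the combined-treatment qPCR to the fit, as fold changes against matched untreated controls, weighted so the RNA-seq doesn't swamp it. Let the cross-inhibition strengths approach zero and Hill coefficients range from 1 to 4. If all three conditions then fit, the model was simply underconstrained. If not, revise the wiring, starting with STAT1 input to Nos2 and STAT6 input to Arg1 that the opposing program only partly represses. You will then need fresh validation, such as different dose ratios or sequential addition.

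The other possibility is that individual cells do choose one program and qPCR averages over them. Co-stain iNOS and Arg1 for flow cytometry at 24 hours, with untreated and single-cytokine controls. Double-positive cells support the refit, whereas separate populations call for simulating variable cells and fitting their average. The 500 sets represent parameter uncertainty, so their split does not predict cell proportions.

Please do send the configuration and plots, along with the qPCR doses and times. Before refitting, check that the simulation matches those conditions and that "almost no Arg1" isn't still a large induction over untreated cells.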